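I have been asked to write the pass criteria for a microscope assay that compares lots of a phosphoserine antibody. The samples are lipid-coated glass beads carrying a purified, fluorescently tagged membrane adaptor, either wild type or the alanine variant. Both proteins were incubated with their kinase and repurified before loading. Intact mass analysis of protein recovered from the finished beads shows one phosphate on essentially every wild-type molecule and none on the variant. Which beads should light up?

My first question is whether the tag and the phosphate are in the same place. In cells, a bright membrane can stay unstained because the phosphorylated form exists only briefly, somewhere else. That would call for trapping it, or for a recognized aspartate mimic as the positive control. Here, the mass analysis says that virtually every wild-type molecule on the beads is phosphorylated, so the ordinary controls apply. I will require antibody signal that follows the tag on wild-type beads and only background on alanine beads. Blank wild-type beads mean a failed test.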